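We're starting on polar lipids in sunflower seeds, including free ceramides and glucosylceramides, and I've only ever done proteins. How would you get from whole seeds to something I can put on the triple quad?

I'd extract everything, then remove the oil on silica. Dehull, grind in liquid nitrogen, and heat 25 mg in 2 mL isopropanol with 0.01% BHT (75 °C, 15 minutes) to inactivate phospholipase D. Add internal standards for each class, 4 mL chloroform and 2 mL methanol. Shake for an hour, spin, re-extract, wash with a quarter volume of 0.9% KCl, and dry the lower phase under nitrogen.

Load in hexane onto 500 mg silica and wash with 6 mL hexane/ethyl acetate (9:1). Elute with 5 mL each of chloroform/methanol (2:1) and methanol/water (95:5). Pool, dry and redissolve in 500 µL isopropanol/methanol for C18 LC with positive MRM.

Hexane/methanol partitioning (2:1) is quicker, but water pushes free ceramides into the hexane. If you try it, start with just 2% water in the methanol and analyze both layers, since oily seeds may behave differently. Either way, use glass, check spike recovery, and choose plant transitions, since mammalian lists miss most species.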